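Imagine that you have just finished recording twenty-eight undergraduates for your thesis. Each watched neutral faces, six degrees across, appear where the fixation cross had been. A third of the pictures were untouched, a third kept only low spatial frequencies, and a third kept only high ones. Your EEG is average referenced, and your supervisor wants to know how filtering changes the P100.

Rush this, and you may announce a tiny high-pass P100 that is really the edge of a dip. That condition can go negative at O1, Oz and O2, even while the average of everything looks normal. It doesn't happen in every lab, so plot your conditions individually. Measure all three at PO7 and PO8, once you've seen that each goes positive there.

Should high-pass come first or last, biggest or smallest? Researchers disagree, so don't presume. Find local peaks between 60 and 140 milliseconds, and if any condition needs longer, give them all longer.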